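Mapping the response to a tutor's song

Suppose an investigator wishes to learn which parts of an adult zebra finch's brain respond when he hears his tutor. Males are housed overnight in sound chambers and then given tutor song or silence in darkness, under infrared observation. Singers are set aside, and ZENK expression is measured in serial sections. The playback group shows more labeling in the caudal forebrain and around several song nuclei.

This contrast combines hearing with the movement it provokes. Darkness does not stop hopping, which by itself induces ZENK in roughly a tenth of the cerebrum, including tissue surrounding song nuclei. A region is therefore called hearing-responsive only when still listeners exceed still controls.

Stillness must be measured and used for inclusion. An observer blind to treatment counts hops, steps and wing movements during the session and the previous hour. A threshold, derived from resting controls without sight of the sections, is applied to awake, silent birds in both groups. Movers are analyzed separately, and exclusions are reported because they may favor unresponsive individuals.

Stillness also sets sample size. To retain n birds when a fraction p qualifies, test n/p. If half hop, eight listeners require sixteen birds. Evidence for that proportion is sparse, so a filmed pilot should supply p.

Anatomical masking is no substitute, since parts of the posterior lateral nidopallium respond to both hearing and movement. When the question concerns the whole response to song, including behavior, movers should remain.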